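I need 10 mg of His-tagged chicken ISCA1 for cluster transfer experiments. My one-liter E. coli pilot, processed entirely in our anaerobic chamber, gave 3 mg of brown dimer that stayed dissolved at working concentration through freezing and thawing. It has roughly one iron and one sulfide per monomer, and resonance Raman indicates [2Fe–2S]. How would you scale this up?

Most people would grow more cells and keep using the chamber, and here that is right. Purifying in air deserves consideration when anaerobic handling loses the protein, as can happen through precipitation of mouse ISCA1, although experience differs among labs. Your pilot already delivers soluble, loaded protein without oxygen.

Grow four to five liters, increase the resin proportionally, and keep the buffers and final protein concentration unchanged. Check that solubility, spectrum, iron and sulfide match the pilot, then freeze aliquots and perform the transfers anaerobically.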